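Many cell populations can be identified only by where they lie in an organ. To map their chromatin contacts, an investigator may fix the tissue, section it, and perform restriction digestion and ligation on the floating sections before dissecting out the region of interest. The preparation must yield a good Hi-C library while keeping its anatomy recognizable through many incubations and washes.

Section thickness should be chosen for enzyme access. For MboI, this means 8–10 µm, or approximately one nuclear diameter. Sections of 50–100 µm are attractive because they are robust, but their chromatin is poorly cut and offers few ends for ligation.

Thin sections are sufficiently durable when properly fixed. Liver treated with 1% paraformaldehyde for 4 h at 17°C tolerates permeabilization in 1.2% SDS for 1 h at 65°C, followed by 1% Triton X-100 for 15 min at 37°C. The cost is that most nuclei are incomplete. About two profiles must be collected per cell equivalent, and work requiring whole nuclei needs another preparation.

The limit is based on mouse liver under a single fixation, and other enzymes or harsher permeabilization may move it. For new material, process a series of thicknesses and examine the DNA by electrophoresis. A suitable thickness gives a shortened smear that returns to a tight high-molecular-weight band on ligation. Always use the intended restriction enzyme, since micrococcal nuclease readily digests sections too thick for MboI.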